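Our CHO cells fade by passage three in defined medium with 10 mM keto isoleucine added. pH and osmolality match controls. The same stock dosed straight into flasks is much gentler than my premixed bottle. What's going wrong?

My best bet is that the medium is losing riboflavin while it is stored with the keto acid. The same stock is gentler when dosed directly, so for now keep it as frozen single-use aliquots and add it at each passage.

These are the causes I would consider, in order:

1. The premix deteriorates during storage. At 10 mM, keto isoleucine can deplete riboflavin even in refrigerated medium. Cells need it for the TCA cycle and respiration, so they could fade as their reserves run down. Light and iron can also drive oxidation, depleting nutrients or generating harmful products. Keep medium cold and dark, and warm only what you need that day.
2. The bottle is handled differently. An extra filtration, local pH extremes during adjustment or an older base lot could be responsible. Use one lot throughout, look for haze, and prepare a mock bottle with water replacing the stock.
3. The doses differ, or 10 mM is already marginal. Dosing for only the fresh medium or for the whole flask gives different exposures, so check both calculations. Excess keto isoleucine can also disturb leucine and valine metabolism because they share enzymes. If direct dosing still slows growth, try 2 to 5 mM.

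To separate these, split one healthy culture into duplicate flasks of plain medium, aged premix, fresh premix, directly dosed medium and aged mock medium dosed on the day. Also include aged premix given fresh riboflavin at the recipe concentration at each passage. Seed at about 0.3 million cells per mL and follow doubling time and viability for four passages, since a single passage could miss the effect.

If only the aged premix fails, storage with the keto acid is responsible, and rescue by riboflavin points to that vitamin. If both premixes and the mock fail, look at preparation. If every supplemented culture declines, lower the dose and try another lot of keto acid.

How fast riboflavin falls, and whether enough to limit growth, is uncertain, so measure it in cell-free plain medium and both premixes, using a labeled internal standard or standard addition for LC-MS. Freeze samples in the dark now, so you can also compare keto acid, amino acid and other vitamin levels if needed. If you are replacing isoleucine altogether, restore 0.5 to 1 mM while the cells adapt. Start from unexposed cells, as the fading cultures may recover slowly even in good medium.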